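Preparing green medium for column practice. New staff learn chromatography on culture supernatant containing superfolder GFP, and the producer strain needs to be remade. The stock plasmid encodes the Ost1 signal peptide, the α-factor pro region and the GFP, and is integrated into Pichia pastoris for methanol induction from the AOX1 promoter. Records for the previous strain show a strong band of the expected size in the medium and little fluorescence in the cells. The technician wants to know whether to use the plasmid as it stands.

This hybrid leader is a poor choice for superfolder GFP in wild-type Saccharomyces cerevisiae, where it suffers more Vps10-dependent loss to the vacuole than a direct Ost1 fusion. Our host is Pichia, in which vacuolar GFP is negligible and the hybrid secretes well. Use the plasmid unchanged.

1. Keep the existing leader. The pro region mainly helps this GFP enter the ER behind a posttranslational signal, so cotranslational Ost1 does not require it. However, it also speeds ER export, and in this host there is no vacuolar penalty to justify recloning.
2. Transform the usual strain and pick verified single-copy integrants. Matching the copy number keeps gene dosage from confusing comparisons between clones. Leave Vps10 alone, since there is no diversion to correct.
3. Induce with methanol under the conditions intended for the full batch. Expression level can affect how a leader performs.
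4. Immunoblot equivalent portions of medium and cells. Expect most of the GFP outside. Experience with these leaders varies among labs, so this routine blot is your confirmation that the new strain behaves like the old one.
5. Compare the secreted band with mature GFP. A larger species can indicate incomplete removal of the pro region. Use mass spectrometry if the exact end matters, because a few leftover spacer residues may not show on a gel.
6. Look at the induced cells under the microscope. Dim cells agree with efficient export. Cytosolic signal would indicate failed ER entry, and any apparent vacuolar signal should be confirmed with FM 4-64.
7. Freeze a clone that passes and prepare the batch. Label the leader as checked for this protein and host only. If the exercise moves to another protein, even a fluorescent one, compare Ost1 alone, the hybrid and the complete α-factor leader for yield and processing, because their order can change.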